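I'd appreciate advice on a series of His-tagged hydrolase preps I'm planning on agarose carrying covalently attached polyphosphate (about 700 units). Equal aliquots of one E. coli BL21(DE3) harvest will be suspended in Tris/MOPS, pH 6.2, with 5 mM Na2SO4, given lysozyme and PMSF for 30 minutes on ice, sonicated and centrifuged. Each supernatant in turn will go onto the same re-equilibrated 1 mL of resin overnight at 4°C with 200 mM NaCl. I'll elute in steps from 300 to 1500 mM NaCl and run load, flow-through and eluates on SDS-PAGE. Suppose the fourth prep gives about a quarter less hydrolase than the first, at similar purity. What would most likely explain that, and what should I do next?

Let's start with what changes between preps. The cells come from one harvest, but by the end of the fourth prep our resin has spent about 60 hours in crude lysate. E. coli contains exopolyphosphatase, which processively shortens chains with a free end, along with other phosphatases. PMSF won't stop them, and we have no chelator to remove the magnesium released from the cells.

Can they remove enough to matter? As rough guesses, we have 1 to 10 µmol of phosphate units on the resin, which is only 1.5 to 15 nmol of chains. Fifty milligrams of lysate protein might release around 100 nmol of phosphate per minute under ideal conditions. If cold, pH 6.2, sulfate and scarce magnesium slow that a hundredfold to a thousandfold, we still lose 0.1 to 1 µmol per night. Each prep brings fresh enzyme and nothing replaces the polymer, so losing a quarter is well within range. The remaining chains would bind much as before, giving less protein at similar purity.

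We should set two alternatives beside that. Fouling could mask sites, but 1.5 M NaCl removes most electrostatically bound material each cycle, and the resin repels nucleic acids. The waiting aliquots could also deteriorate, although frozen pellets should change little in a few days. That would matter mainly if we stored them as lysates, and the load lanes should then show less intact hydrolase.

Our likeliest explanation is lost capacity because lysate enzymes are digesting the polyphosphate, which re-equilibration cannot repair. We should look for unchanged loads with more hydrolase in the fourth flow-through, then split one lysate between fresh and used resin. Measuring phosphate after acid hydrolysis of washed beads will distinguish lost polymer from fouling. For further preps, we should use fresh resin, add 1 to 5 mM EDTA if the hydrolase tolerates it, and shorten binding to about an hour.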